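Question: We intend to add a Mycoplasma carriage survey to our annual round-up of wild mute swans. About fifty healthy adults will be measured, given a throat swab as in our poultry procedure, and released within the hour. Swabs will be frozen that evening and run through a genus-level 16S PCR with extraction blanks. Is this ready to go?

Best answer: Your sampling site has been borrowed from a different host. A procedure carries with it an assumption about where the organism lives, and if that changes between hosts, the assay can work perfectly while colonised animals come up negative.

Chicken mycoplasmas of the familiar kind inhabit the airways. In apparently healthy wild geese, though, the cloaca yields most carriers and the throat very few. Swans are close relatives of geese, so I suspect that your plan would undercount, and make carriage look rare. That is only a suspicion, as a site preference can't simply be transferred between birds.

Before committing, get permission to swab both throat and cloaca in a subset, keeping the tubes separate. For the cloaca, gently insert a sterile synthetic swab 1–2 cm and turn it against the lining. Include an internal amplification control to reveal faecal inhibition. Then count the birds positive at only one site. If swans resemble geese, cloaca-only birds should clearly outnumber throat-only birds, and you should use the cloaca for the survey, just as you would for healthy wild geese.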